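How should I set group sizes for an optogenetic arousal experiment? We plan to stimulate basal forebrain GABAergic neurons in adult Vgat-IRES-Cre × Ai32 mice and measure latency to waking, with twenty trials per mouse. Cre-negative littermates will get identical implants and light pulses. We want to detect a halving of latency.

Best answer: People will mention heating, but your illuminated littermates control for that. Before calculating power, consider that your opsin is installed permanently wherever the driver has ever been active. That can take in cells outside the adult population you mean to study, and more animals only measure the mixture more precisely.

With a ZsGreen reporter, this driver can mark most cholinergic neurons in the region. If Ai32 behaves likewise, you could credit GABAergic cells with cholinergic arousal. That's a suspicion, since results are mixed across labs, and some crosses do well: ChAT-Cre ones are usually comparable to virus in specificity.

Stain your cross for ChAT to find out, but plan on adult viral delivery for Vgat. Start with about 30 nl of Cre-dependent opsin AAV and four weeks for expression, as used for labeling cells to patch, and adjust coverage for behavior. Confirm Vgat RNA and minimal ChAT overlap under the fiber. Then use the variation between those pilot mice to calculate group size, treating each animal's twenty trials as one replicate.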